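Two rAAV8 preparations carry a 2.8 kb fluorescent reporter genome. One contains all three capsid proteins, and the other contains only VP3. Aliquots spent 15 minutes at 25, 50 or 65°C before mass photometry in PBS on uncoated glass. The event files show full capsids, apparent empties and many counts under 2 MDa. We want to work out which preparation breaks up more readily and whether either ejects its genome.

Start from how an event arises. A landing particle registers a positive mass, and a departing one registers a negative mass. A fleeting capsid contact may be fitted as a small event of either sign. This mechanism is inferred, so it needs checking in each system. It implies:

Low-mass counts = real small species + buffer background + capsid contact background.

A blank lacks the last term. An unheated control has the wrong amount of it, because above roughly 60°C ordinary capsids stick, probably through exposed VP1/VP2 N-termini. VP3-only capsids keep unbinding and can look more fragmented despite melting at a similar temperature. The procedure follows from this.

1. Since departures reveal reversible contact, plot signed histograms for every condition, including both untreated preparations.
2. Count events in mirrored capsid windows and calculate U = unbinding/(binding + unbinding). One departure per landing gives 0.5, while permanent sticking gives zero.
3. Compare 0 to 2 MDa with −2 to 0 MDa. If both follow U, suspect contact background. Nothing guarantees symmetry, so subtraction is not a quantitative correction.
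4. Real species also exist in solution. Test any peak near this genome's 0.9 MDa with nuclease, and run sedimentation velocity at 230 and 260 nm. If nothing sediments behind the capsids, the broad counts are background. Without confirmation, leave them unassigned.
5. Calculate empty/(empty + full). Noise enters the empty window, so require more than the mean plus three standard deviations of a verified full-only control. Preferential loss of full capsids also raises this ratio, so claiming ejection requires verified empty-free starting material or an internal standard, such as pBR322 on APTES-coated glass.
6. Tethered DNA still contributes to a capsid's mass, so compare measurements with and without nuclease.
7. Large aggregates can go uncounted, so measure the absorbance removed by low-speed centrifugation.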